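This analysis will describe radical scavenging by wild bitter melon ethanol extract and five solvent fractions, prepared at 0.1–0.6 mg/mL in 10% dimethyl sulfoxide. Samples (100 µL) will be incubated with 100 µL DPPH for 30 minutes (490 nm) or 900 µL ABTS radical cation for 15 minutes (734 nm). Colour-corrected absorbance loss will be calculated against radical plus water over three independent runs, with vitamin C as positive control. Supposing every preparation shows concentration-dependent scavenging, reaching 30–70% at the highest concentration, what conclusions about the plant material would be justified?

Let's put the two mixtures side by side. Our samples bring dimethyl sulfoxide with them, whereas our reference gets water, so we should ask whether the solvent could be doing the bleaching. It ends up at 5% in the DPPH assay and 1% in the ABTS assay. It is a good scavenger of hydroxyl radicals, but those are enormously more reactive than these two stable radicals, towards which it is essentially inert. To explain our result it would have to remove tens of percent of the signal, and we would expect a few percent at most. It is also constant across the series, so it cannot produce the concentration dependence. A vehicle blank would put a number on any small offset.

Next we look at the optics. Plant pigments can absorb at 490 nm, but we subtract their colour, and any left uncorrected would tend to hide scavenging. That wavelength is below the DPPH peak near 517 nm, which costs some sensitivity but still tracks the radical. Bleaching of ABTS at 734 nm, where these pigments interfere much less, gives us separate support.

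Then we consider how far we can compare the numbers. The top dose becomes 0.3 mg/mL in the DPPH mixture and 0.06 mg/mL in the ABTS mixture, and the chemistry and timing differ. We should therefore rank preparations within each assay, and quote a half-maximal concentration only where the curve crosses 50%.

We can conclude that the ethanol extract and all five fractions contain constituents that scavenge DPPH and ABTS radicals in vitro in a concentration-dependent way, reaching 30–70% at a prepared concentration of 0.6 mg/mL. We can compare their activity per unit mass with each other and with vitamin C. These results do not identify the responsible compounds or establish antioxidant effects in cells or people.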